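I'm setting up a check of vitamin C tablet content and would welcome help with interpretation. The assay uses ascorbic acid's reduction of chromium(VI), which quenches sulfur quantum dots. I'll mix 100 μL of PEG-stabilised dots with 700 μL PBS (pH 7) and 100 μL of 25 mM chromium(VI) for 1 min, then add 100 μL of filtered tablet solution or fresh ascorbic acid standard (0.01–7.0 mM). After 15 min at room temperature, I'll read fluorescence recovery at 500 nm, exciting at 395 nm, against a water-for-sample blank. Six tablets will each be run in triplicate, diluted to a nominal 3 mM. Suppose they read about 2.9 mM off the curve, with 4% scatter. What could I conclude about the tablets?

Besides oxidising ascorbate, your chromium(VI) absorbs strongly at 395 nm, so at a final 2.5 mM it will make the signal dim and may curve the calibration. A 3 mM sample supplies 0.3 μmol of ascorbate, reducing about 0.2 of the 2.5 μmol of chromium. That is only 8%, but in such an absorbing mixture it appreciably increases the light reaching the dots. Chromium remains in excess across your range, and standards share the same optics, PEG, PBS and reaction time, so these effects calibrate out if your fit follows the curve.

The tablets also bring excipients. Filtering removes insoluble fillers and lubricants, while sugars and citrate reduce chromium(VI) far too slowly at pH 7 to compete in 15 minutes. Tablet acidity could shift chromate's absorption, but roughly 0.3 mM acid is small against several millimolar phosphate and is largely matched by the standards. Ordinary tablets should show little bias.

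Dissolving and filtering expose ascorbate to air and trace metals. With prompt measurement, losses should be a few percent at most, enough to contribute to a slight shortfall without changing the interpretation.

You could conclude that the tablets contain about 97% of their labelled vitamin C, or roughly 485 mg for a 500 mg tablet. If the 4% is the standard deviation between six tablets, the 95% interval for the mean is roughly 93 to 101%, before calibration uncertainty. The tablets are consistent with their label, and 2.9 versus 3.0 mM is not evidence of underfilling.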